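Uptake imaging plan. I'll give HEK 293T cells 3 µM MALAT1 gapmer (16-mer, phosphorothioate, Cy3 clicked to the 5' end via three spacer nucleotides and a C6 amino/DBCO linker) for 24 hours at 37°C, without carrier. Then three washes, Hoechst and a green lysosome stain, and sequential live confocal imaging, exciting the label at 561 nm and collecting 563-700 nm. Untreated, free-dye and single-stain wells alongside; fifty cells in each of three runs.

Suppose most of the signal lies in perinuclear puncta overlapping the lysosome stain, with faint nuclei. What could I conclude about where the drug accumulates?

If this picture misled you despite clean controls, the step I would trace it to is separation of the dye from the drug. Check the linkages in your three spacer nucleotides. If they are phosphodiester, nucleases could cut a substantial fraction within 24 hours, leaving a charged Cy3 fragment in lysosomes. Your free-dye well would miss this, because that dye enters by a different route. Phosphorothioate linkages would make it much less likely.

To overturn the main reading, though, most of the gapmer would have to leave while its label stayed behind. Cleavage inside a lysosome means the drug has already arrived there, and the released 16-mer is still a polyanion that crosses membranes poorly. Without carrier, escape is roughly a few percent at most. Alternatively, fragments formed in the medium would have to dominate uptake, which is unlikely given how avidly phosphorothioate oligonucleotides bind cell surfaces. Cleavage could therefore hide some of the small nuclear pool, but is unlikely to misidentify the main depot.

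Your controls would also miss a change in Cy3 brightness when the gapmer binds MALAT1. Such effects are roughly twofold or so, whereas concealing a dominant nuclear pool would require severe quenching of most of it. MALAT1 copies, at roughly thousands per cell, should also be far outnumbered by internalised gapmers at this dose. I would dismiss that explanation, and Cy3 is largely insensitive to lysosomal pH.

You can conclude that, after 24 hours of carrier-free uptake, the gapmer-derived signal accumulates mainly in acidic late endosomes and lysosomes, and that this is very likely where most of the internalised drug resides. Faint nuclei are compatible with effective knockdown, since a small escaped fraction can suffice. I wouldn't turn their brightness into a percentage of nuclear delivery, particularly with a phosphodiester spacer; measure MALAT1 knockdown if you need evidence of productive delivery.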